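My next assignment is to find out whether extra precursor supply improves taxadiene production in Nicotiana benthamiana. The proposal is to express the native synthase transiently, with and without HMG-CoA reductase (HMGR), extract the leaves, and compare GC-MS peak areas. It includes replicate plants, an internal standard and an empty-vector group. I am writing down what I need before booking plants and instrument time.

Add a group that receives HMGR without the synthase, and record full scans for every extract. I need both because HMGR, particularly when truncated, raises a leaf compound that shares m/z 272, 257, 122 and 107 with taxadiene and runs only about 0.1 minute earlier on HP-5ms. Its area could pass for a severalfold improvement. Replicates would simply repeat the error, and neither the internal standard nor the empty vector would reveal it.

I will scan m/z 30–300 and overlay 272 and 122 with 218, 203, 175 and 147, which mark the leaf compound. I will compare the leading edge with both the HMGR-only extract and a taxadiene reference. The compound is unidentified and its separation may vary, so I must check on our own column.

If both are present, I will alter the oven program until pooled synthase-only and HMGR-only extracts resolve. A gain counts only if the separated peak grows, matches taxadiene and depends on the synthase. Otherwise I report no gain, or an undetermined effect if they stay merged.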